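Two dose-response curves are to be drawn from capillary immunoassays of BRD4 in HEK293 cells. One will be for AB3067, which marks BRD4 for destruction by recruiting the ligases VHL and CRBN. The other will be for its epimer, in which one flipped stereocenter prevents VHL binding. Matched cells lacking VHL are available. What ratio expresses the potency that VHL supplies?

Let P and E be the parent's and epimer's half-maximal degradation concentrations. Each reflects both molecule and cell. If deleting VHL leaves the epimer unaffected, then:

E(wild-type)/P(wild-type) = [P(knockout)/P(wild-type)] × [E(knockout)/P(knockout)].

The first bracket is VHL's contribution, which is tens of times for AB3067 in HEK293 cells. The second compares molecules. Here the epimer is so much stronger without VHL that the product falls below one, concealing the contribution. The shortcut therefore holds only when both compounds' knockout curves overlay. Titrate unchanged AB3067 in both lines and report P(knockout)/P(wild-type).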